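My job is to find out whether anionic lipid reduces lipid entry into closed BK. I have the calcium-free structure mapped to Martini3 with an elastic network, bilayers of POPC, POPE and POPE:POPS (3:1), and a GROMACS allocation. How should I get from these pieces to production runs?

I'm asking about one functional state while pinning the protein near coordinates that may only be on the way to it. An influence that matters partway through a transition needn't matter at its end.

Atomistic calcium-free BK usually goes on to dewet. Mine may stay hydrated, possibly because the network stops it narrowing. I'd then see low occupancy, lower with POPS, and might wrongly conclude that charge keeps lipid out of the closed channel.

I need to set hydration myself, as drying can both boost entry and wipe out the composition effect. Three bilayers thus become six systems. For the dry three, I'll remove cavity water and give all water beads a spherical flat-bottomed restraint of radius −1.1 nm, with their reference coordinates at the cavity centre. All six get weak backbone restraints. Once short tests show that only the cavity dries, I'll run tens of microseconds each and compare POPE with POPE:POPS within each hydration state.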